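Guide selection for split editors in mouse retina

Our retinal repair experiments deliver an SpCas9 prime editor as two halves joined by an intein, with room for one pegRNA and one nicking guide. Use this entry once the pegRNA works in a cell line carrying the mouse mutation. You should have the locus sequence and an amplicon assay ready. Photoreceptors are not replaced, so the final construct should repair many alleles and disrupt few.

1. Write out the repaired locus, including silent changes, because guides specific to it cannot be found in the mutant sequence.
2. Find 20-base protospacers beside NGG or NAG on the strand opposite the pegRNA protospacer. Always include NAG. Although weak, it can support a useful nick, and NGG alone often offers nothing over the edit.
3. Order first the guides whose PAM is created or whose protospacer is changed by repair, at any nick distance. They cut mostly after editing, limiting the simultaneous nicks that cause indels.
4. Rank new PAMs and changes in the ten PAM-proximal bases highest, because distant mismatches are often tolerated. At equal selectivity, take the stronger NGG.
5. Add NGG guides 40–100 bases away only as reserves, since they also nick unrepaired DNA.
6. Sequence replicate cultures with untreated and pegRNA-only controls. NAG has only slender support, and low indels could simply mean inactivity.
7. Among guides that increase repair within your indel limit, select the best repair-to-indel ratio. Otherwise inject without a nicking guide, because it would add risk without enough benefit.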